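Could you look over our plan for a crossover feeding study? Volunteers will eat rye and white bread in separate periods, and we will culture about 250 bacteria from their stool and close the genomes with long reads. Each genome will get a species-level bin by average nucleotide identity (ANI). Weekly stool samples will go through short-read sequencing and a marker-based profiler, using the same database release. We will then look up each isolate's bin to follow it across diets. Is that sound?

It needs one check before the lookup. With human gut isolates, a marker-based profiler can consistently report one ANI bin under another's label, even within one release. Most labels agree, but an affected isolate could appear absent or inherit another bin's dietary response. The evidence comes from one MetaPhlAn4 database and the frequency is unknown, so test your own setup.

Simulate short reads from randomly chosen genomes in every bin, plus all genomes that missed your ANI cutoff. Three to five per bin at tenfold coverage is an unvalidated starting point. Profile each genome separately, with exactly the version, database and settings used for the stool.

Retain matching labels. When a bin's sampled genomes all return the same other label, adopt it for that bin, remembering that a dissenting minority could have gone unsampled. When they split, try profiling every member, checking for contamination and deciding individually.

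Genomes below the cutoff take the profiler's label, or drop out if they get none. An ANI-labelled isolate undetected in its own reads has unknown abundance.

The gain for your diet comparison is unproven, but the computing cost is modest. Build the trajectories on the labels the profiler returns.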